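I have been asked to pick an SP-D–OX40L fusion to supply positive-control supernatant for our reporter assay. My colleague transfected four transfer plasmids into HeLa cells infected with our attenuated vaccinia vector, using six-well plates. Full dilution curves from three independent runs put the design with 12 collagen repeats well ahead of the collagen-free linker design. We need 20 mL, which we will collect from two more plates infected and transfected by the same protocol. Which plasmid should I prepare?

My first thought is whether this ranking will survive the move to production. Collagen-containing SP-D fusions can look best when expressed from plasmids in infected cells, yet yield little protein once the cassette sits in the poxvirus genome. If I were choosing an insert for a recombinant, I would build the collagen-free linker version alongside the leader and let their supernatants decide.

Here, though, the 20 mL will come from plasmid transfection of infected cells, in the same plate format and by the same protocol. Nobody is making a recombinant stock. The screen has therefore already measured the very kind of material we will use, and it gave a consistent answer. Building two viruses would add weeks without informing this choice.

I will prepare the 12-repeat plasmid, run the two plates and harvest at the usual time. After processing and pooling the supernatant as before, I will titrate it once to set the working dilution for the reporter assay and freeze it in single-use aliquots.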